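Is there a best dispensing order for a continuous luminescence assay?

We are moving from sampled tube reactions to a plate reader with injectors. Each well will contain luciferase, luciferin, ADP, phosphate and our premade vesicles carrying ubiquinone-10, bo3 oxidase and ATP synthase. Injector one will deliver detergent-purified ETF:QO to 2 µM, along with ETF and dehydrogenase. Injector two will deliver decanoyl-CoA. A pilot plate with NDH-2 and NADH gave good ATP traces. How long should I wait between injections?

Best answer: Injecting ETF:QO and waiting for it to bind is the natural approach, but it can give you electron transfer with little or no ATP. From around 0.5 µM, late addition can impair ATP synthesis, probably by making the vesicles leak protons. Your pilot cannot exclude this, because NDH-2 can be harmless at 1 µM even when purified in the same detergent.

Take ETF:QO out of the injector and build it into the vesicles. Chill 400 µL of quinone-containing liposomes (10 mg/mL) with 0.5% cholate on ice for 10 minutes. Add 200 µg synthase, 35 µg oxidase and finally 120 µg ETF:QO. Incubate in 500 µL for 15 minutes at 4 °C, desalt cold, spin for an hour at 100,000 × g and resuspend in 200 µL.

Plate these with ETF and dehydrogenase, inject substrate, and subtract matched gramicidin wells. Include NDH-2/NADH wells comparing vesicles with and without ETF:QO, which should agree. The threshold rests on limited evidence, so titrate your stock into spare NADH wells if you want your own limit.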